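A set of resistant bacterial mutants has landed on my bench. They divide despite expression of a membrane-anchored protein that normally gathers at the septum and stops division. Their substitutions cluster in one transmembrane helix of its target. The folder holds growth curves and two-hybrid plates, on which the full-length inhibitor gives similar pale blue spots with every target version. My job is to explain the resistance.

I must first see whether the inhibitor still reaches the septum in the mutants. With each substitution at the native locus, so that no wild-type target can recruit it, I will image fluorescent inhibitor beside an independent division marker. My score is rings containing inhibitor divided by all marked rings. Diffuse inhibitor with intact rings means failed recruitment, provided a blot shows intact fusion at similar abundance.

The plates tempt me to say that binding survives and the target is overactive. Yet full-length colour can stay unchanged when recruitment is essentially gone. The reason and frequency are unknown, so I need to check my own pair.

Next I will use truncations and domain swaps to find a stable segment that localizes alone, whether or not it inhibits. If one exists, I will repeat the two-hybrid assay with it beside the full-length protein, then confirm by co-immunoprecipitation in the native organism.

Lost localization, weaker segment binding and normal length without inhibitor would support impaired recruitment. Persistent recruitment or short cells would send me towards activation or tolerance.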